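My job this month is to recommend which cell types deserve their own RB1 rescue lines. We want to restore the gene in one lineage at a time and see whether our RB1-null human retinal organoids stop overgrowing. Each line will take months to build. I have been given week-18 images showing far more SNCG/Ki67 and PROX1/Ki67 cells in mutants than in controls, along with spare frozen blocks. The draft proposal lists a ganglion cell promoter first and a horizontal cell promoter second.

The choice of promoter rests entirely on what those cycling cells are, and these images cannot tell me. RB1-null cone precursors proliferate and can stain for both SNCG and PROX1. We could spend months rescuing neurons that were never overgrowing.

What matters most is reading a cone marker in the very cell being counted. Confirming with GAP43 or ONECUT1 would be weak reassurance, since cone precursors can transcribe those too, and marking tumor on the next section would identify only regions. Before recommending anything, I will do the following.

1. I will restain the spare blocks for nuclei, Ki67, RXRγ and one lineage marker, using SNCG or RBPMS for ganglion cells and PROX1 or LHX1 for horizontal cells.

2. I will check whether RXRγ excludes real ganglion cells in controls. If so, I will try CRX or OTX2, provided it labels the overgrowth.

3. I will follow each cell through a z-stack, matching cytoplasm to nucleus. Lineage-positive cells lacking the cone marker are candidate neurons, and those with both are cone-like. Each class gets its own Ki67 score.

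4. I will divide double-positive cells by all lineage-positive cells for each antibody and genotype, favoring the least contaminated antibodies. Then I will divide Ki67-positive candidates by all candidates, and estimate numbers per organoid, because overgrowth dilutes percentages.

5. I will note location, distrusting apical "ganglion cells" because real ones are mostly basal.

6. I will examine leftover cycling candidates with a VSX2 panel, since they may be progenitors.

7. If sequencing is available, I will compare doublet-filtered single-cell clusters annotated from many genes, checking the proliferating cones for my staining markers if the answers conflict.

The scheme is not benchmarked, so I will show the controls with my recommendation. A neuronal line gets priority only if cycling candidates survive these checks. If the Ki67 belongs mainly to cone-like cells, I will propose a cone promoter.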